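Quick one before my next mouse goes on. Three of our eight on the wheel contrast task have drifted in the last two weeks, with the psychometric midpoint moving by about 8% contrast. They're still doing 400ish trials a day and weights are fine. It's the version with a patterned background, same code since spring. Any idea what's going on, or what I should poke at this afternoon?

My best bet is that those three have developed a side bias or a habit of following the last reward, assuming the midpoint is on a signed left/right contrast axis. First check whether they share a rig or time slot, and whether they drifted the same way. A shared rig and direction point to hardware, while mixed directions point to strategy.

This afternoon, refit their recent sessions with separate left and right lapse rates, since errors on one side can masquerade as a midpoint shift. Then split by previous choice and outcome. If those curves separate more than they used to, or easy trials are suffering on one side, run a few sessions with more high contrasts and repeat easy trials after errors. Leave the repeats out of your fits.

Next is something physical. Check that the wheel turns freely, that the encoder reads equally both ways, and that the mouse, spout and screen are centered. Look for a loose headplate, sore paw or cloudy eye too. Slower turns in one direction suggest mechanics or posture. Put a photometer on both stimulus positions, because monitor settings can change even when code doesn't. If you have a second rig, swap a drifting mouse with a stable one for two sessions and see whether the bias follows the animal.

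If the background is meant to shift perceived contrast, and the drift is toward zero bias, they may instead be learning to cancel its effect, because you reward the physically correct answer. Interleave some plain background trials. A general bias will appear in both conditions, whereas compensation should mainly shrink the gap between them. In that case, consider moving the reward boundary on patterned trials to a running estimate of that gap, since even rewarding ambiguous trials regardless of choice can erode it over months. This may not undo what they've already learned.

If nothing turns up, put the three back a training stage for a few days. Save today's settings before adjusting anything, and check the onset dates against the lab log.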